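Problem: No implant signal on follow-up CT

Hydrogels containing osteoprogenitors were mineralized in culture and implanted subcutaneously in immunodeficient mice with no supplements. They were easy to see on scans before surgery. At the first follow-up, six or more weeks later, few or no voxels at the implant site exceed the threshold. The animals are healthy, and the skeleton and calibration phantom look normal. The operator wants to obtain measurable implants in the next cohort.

Likely cause: The mineral may have resorbed. Without an osteoinductive factor, it can be detectable in weeks 1 to 3 yet scarce or absent from about week 5. Waiting longer is unlikely to help, and lowering the threshold cannot recover lost mineral.

Remedy: Scan the next cohort at weeks 1, 2 and 3, and complete terminal work by week 3. If the target must persist, add BMP-2 at implantation, allowing that some mineral may then be host-derived. Check whether the protocol that supplied your dates used BMP-2. Supersaturated calcium and phosphate during the first three days of induction aids early visibility, but is no assurance of durability.

Verification: Stain the current explants for mineral. Because support for this window is limited, scan a small pilot at baseline and weekly through week 5 with a fixed threshold and hydroxyapatite phantom. Express mineralized volume times mean mineral density as a fraction of each implant's baseline, and end future experiments before it falls substantially.

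Scope: This timing excludes bone defects, dense ceramics and constructs that release growth factors.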